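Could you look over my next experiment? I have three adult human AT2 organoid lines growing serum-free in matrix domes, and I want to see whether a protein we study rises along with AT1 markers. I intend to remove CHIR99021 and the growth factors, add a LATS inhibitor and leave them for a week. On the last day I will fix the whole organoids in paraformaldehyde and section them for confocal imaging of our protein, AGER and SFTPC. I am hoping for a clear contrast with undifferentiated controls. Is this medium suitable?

Yes, it is. That recipe causes trouble when adult organoids must be turned into living single cells, because they can become compact and difficult to digest without injury. For sorting or metabolic work, one would add the inhibitor to complete expansion medium instead. You are fixing the organoids whole, so no cell has to survive dissociation. Withdrawal gives the strong AT1 markers and loss of SFTPC staining that your comparison needs, and you can go ahead as planned.

1. Grow each line for about ten days, preparing enough domes for treated and control samples from the same passage.
2. Rinse the treatment wells and switch them to medium lacking Wnt activators and growth factors, with your LATS inhibitor added. If you use TRULI, 10 µM is a reasonable first concentration.
3. Keep the controls in expansion medium with the same amount of solvent. Feed both sets every two to three days for seven days.
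4. Photograph the wells before collection. The treated organoids may be smaller and contain vacuoles, which is a recognised appearance in this medium.
5. Fix both sets intact in 4% paraformaldehyde for the same length of time. Wash, embed and section them together.
6. Stain for AGER, SFTPC and your protein, with a nuclear counterstain. Include sections without primary antibody to establish the background.
7. Acquire all images with identical settings, choosing organoids by the nuclear channel so that brightness does not guide your selection.
8. Confirm that AGER has risen and SFTPC has fallen. Then measure your protein within the cellular area, excluding lumens and vacuoles, and summarise the treated and control values separately for each donor.

A consistent rise across the three lines would show that your protein accompanies AT1 marker induction under these conditions. Describe the cells as AT1-like, since markers alone do not establish full maturity.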